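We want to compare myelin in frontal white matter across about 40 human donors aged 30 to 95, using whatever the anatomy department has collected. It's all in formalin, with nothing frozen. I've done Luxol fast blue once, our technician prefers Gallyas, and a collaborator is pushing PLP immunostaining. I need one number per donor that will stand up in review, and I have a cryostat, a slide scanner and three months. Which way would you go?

I'd use Luxol fast blue and report mean optical density per donor. Your biggest problem is probably variable time in formalin. LFB generally tolerates that better than immunostaining, but it too may weaken after many years of fixation. How much is uncertain, so check in your own tissue. Gallyas shows individual fibres beautifully, but silver development is hard to standardise and saturates in dense white matter. PLP is more specific and would be my choice for cortical myelin or demyelinated lesions in briefly fixed tissue, but here its intensity could reflect storage as much as myelin.

Start with the records: fixation time, postmortem delay, neurological history and whether any donors were embalmed. Plot age against storage time, because if the younger brains are also the longest stored, no stain will separate the two effects. Spend two weeks piloting six donors spanning both ranges, and match fixation times across ages where you can.

Sample the same site in everyone, such as deep white matter beneath the middle frontal gyrus at the level of the genu. Sink blocks in 30% sucrose, cut at 20 µm and dry well onto gelatin-subbed slides. Stain three sections per donor in 0.1% LFB overnight at 56 to 60 °C, then differentiate in 0.05% lithium carbonate and 70% ethanol for fixed times chosen in the pilot. Skip the counterstain. Differentiation is the main source of variation, so spread each donor's sections across batches, mix ages within them and include the same reference block in every rack.

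Scan with fixed settings and automatic colour correction off. In QuPath, outline regions blind to age, exclude vessels and tears, and measure optical density against blank glass. Normalise to the reference and average the three sections. Avoid percentage area stained, which will sit near 100%. Analyse age continuously, with fixation time and postmortem delay as covariates, and report agreement between batches.

Call the result myelin staining density, since LFB doesn't measure absolute content. For reviewers, add PLP on adjacent sections from about ten of the most briefly fixed donors across your age range, which should fit into the third month.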